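Can a blank read higher than a sample? Geochemists estimate weathering products by extracting weathered rock and subtracting the yield from fresh crushed rock. The fresh material can yield more, probably because crushing exposes reactive surfaces, so the answer turns negative.

RNA biologists compare candidate splicing suppressors with a published neutral insert. If that insert hides a suppressing motif, real suppressors appear to do nothing. In both fields, the reference produces the very effect being sought, and the comparison erases it.

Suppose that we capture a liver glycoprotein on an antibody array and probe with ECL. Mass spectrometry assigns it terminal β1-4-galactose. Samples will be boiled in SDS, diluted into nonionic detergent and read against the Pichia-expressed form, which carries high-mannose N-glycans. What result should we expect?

The yeast form is trusted on description alone, like the fresh rock and the neutral insert. If it binds lectin, the liver protein will look weak or negative despite its galactose.

That outcome is possible, because ECL, GSL-1 and EEL can all bind yeast protein showing only high-mannose N-glycans, and its ECL signal can exceed a galactosylated form's. The reason is unproven and other labs' experience is mixed, so establish the baseline by measurement.

1. Compare a dilution series of the yeast form with buffer-only spots, and reject it as a negative if it binds.
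2. Prepare β1-4-galactosidase-treated and mock-treated liver protein. Verify removal independently, and confirm equal capture with an antibody probe.
3. Set the cutoff at the mean plus three standard deviations of replicate digested wells.
4. Call a sample positive only if it exceeds this and loses signal when digested.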